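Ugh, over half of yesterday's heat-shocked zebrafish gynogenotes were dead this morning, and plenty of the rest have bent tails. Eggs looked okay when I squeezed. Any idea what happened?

Most likely this is the normal cost of the method. Heat shock kills many embryos, often only 10–20% or fewer become normal diploids, and losing over half overnight is unsurprising.

The bent ones may be haploids that failed to double, especially if they're short and stocky with small eyes. Heat damage also deforms many that did double, and newly homozygous recessive mutations add to that. Eggs can also look fine and fertilize poorly, so some of your dead may never have cleaved.

Next time, keep females separate and split each clutch three ways: normal sperm without shock, UV sperm without shock, and the full treatment. If the first does badly, suspect eggs or IVF and try other females. If only the UV groups fail to cleave, reduce the UV dose. If unshocked haploids survive overnight but shocked embryos die, check the bath with a calibrated thermometer and try half a degree cooler. The usual shock is 41.4–42°C for two minutes, and mostly haploid survivors suggest it was mistimed or too weak.

Start time affects damage too. Protocols often use 13 or 22 minutes after activation, but heat is best tolerated at about 18 minutes at 28°C, between pronuclear fusion and first mitosis. That brief window can shift, so compare 16, 18 and 20 minutes with your current time.

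For today, remove the dead, change the medium and separate the straight embryos. Count inflated swim bladders at day 5, and if you have even a handful, you can simply scale up with your best females.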